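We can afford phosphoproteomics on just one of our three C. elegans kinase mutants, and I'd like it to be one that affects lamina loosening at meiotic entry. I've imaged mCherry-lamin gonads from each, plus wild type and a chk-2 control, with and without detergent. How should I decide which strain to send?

Most people would pick whichever retains the most lamin after detergent. That can overlook a relevant kinase, because leftover phosphorylation may allow normal extraction while inward movement of lamin fails.

Score your untreated images before choosing. In single equatorial sections, divide background-subtracted rim intensity by background-subtracted interior intensity. Within each gonad, divide the transition-zone mean by the mitotic mean. Wild type should fall below 1, and a mutant consistently nearer 1 is a candidate even if it extracts normally. Evidence for this score is limited, so confirm your choice in fresh gonads.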